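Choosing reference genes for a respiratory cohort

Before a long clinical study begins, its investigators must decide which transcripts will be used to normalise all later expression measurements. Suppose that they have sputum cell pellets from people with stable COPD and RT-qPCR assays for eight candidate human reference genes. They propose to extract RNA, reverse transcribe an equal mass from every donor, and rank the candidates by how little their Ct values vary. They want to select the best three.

This ranking assumes that equal measured masses contain comparable amounts of intact RNA. Sputum extracts can violate that assumption by carrying substantial bacterial DNA, even after a gDNA eliminator column. The likely explanation is that bacteria withstand the lysis buffer and keep their DNA out of the column's reach. It then counts towards absorbance, and a steady gene appears variable because each donor's reaction is underloaded by a different amount.

Digesting the finished extract introduces another source of variation. Clearance may require as many as six rounds of DNase, which raise Ct values and remove roughly a third to a half of the total nucleic acid, including the DNA. The better course is to release bacterial DNA while the column can still remove it.

1. Prepare portions of about one million cells.
2. Add 350–600 µL of Buffer RLT Plus from the RNeasy Plus Mini kit, with allowance for liquid trapped among the beads.
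3. Add mixed 0.5 and 1.0 mm ceramic beads and vortex for 5 minutes. Success depends chiefly on this step, which neither a shredder column nor large glass beads can replace.
4. Spin at 12,000 × g for 1 minute.
5. Run the supernatant through the gDNA eliminator and purify RNA from the flow-through, omitting DNase.

Experience with this procedure is limited, so confirm it on divided pellets, with beads omitted from one half. Establish that the polymerase gives no product without template, then use universal bacterial primers on RNA that has not been reverse transcribed. Bead-treated halves should yield no band.

Next, assess degradation with amplicons of about 75 and 400 bp from one human housekeeping transcript. Provided their efficiencies are comparable, a wider ΔCt = Ct(long) − Ct(short) marks poorer RNA. Ordinary integrity numbers are confounded by the remaining bacterial RNA.

Only then rank the candidates. Since bacterial RNA also contributes to mass, check the ranking against the stability of Ct differences between candidates.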